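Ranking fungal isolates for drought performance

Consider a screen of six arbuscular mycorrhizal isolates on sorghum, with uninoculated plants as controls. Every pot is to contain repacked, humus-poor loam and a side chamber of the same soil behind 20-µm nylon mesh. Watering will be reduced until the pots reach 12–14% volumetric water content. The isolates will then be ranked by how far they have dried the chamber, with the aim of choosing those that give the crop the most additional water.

Depletion data arise as water leaves the chamber through both soil and hyphae. Quartz sand at 11–12% moisture passes water freely across the mesh, but in drying loam the mesh restricts flow, however well packed. A high-ranking isolate may thus only be recovering flow that unpartitioned soil provides anyway.

Before ranking, pack replicate fungus-free cores with and without mesh at mid-height. Set tensiometers 1.25 cm above and below that level, and dry the cores at similar evaporation rates. A wider potential difference with mesh shows a barrier. Using the retention curve, convert the lower readings into two predicted chamber water contents at each treatment's pot moisture. Treat values beyond tensiometer failure, around −80 to −150 kPa, as extrapolated. Uninoculated chambers should match the prediction with mesh.

Is this certain to identify the best water supplier? No. The predictions come from a different apparatus, and isolates that produce larger plants also increase water demand. If a barrier appears, show each isolate against both baselines, and present any ranking by raw depletion as specific to these pots.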